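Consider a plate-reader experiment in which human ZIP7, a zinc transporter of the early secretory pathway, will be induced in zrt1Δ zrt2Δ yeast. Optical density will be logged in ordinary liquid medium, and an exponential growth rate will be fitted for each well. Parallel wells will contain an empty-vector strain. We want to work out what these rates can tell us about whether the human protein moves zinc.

Let growth rate be g(c), where c is cytosolic zinc. Zinc is essential but harmful in excess, so g rises and then falls. Releasing organellar zinc adds an amount d, while expression costs b. The difference from vector is

Δ = g(c + d) − g(c) − b.

Thus a negative Δ can reflect either burden or successful transport. Excess cytosolic zinc does slow uptake-deficient ZHY3 expressing Drosophila Catsup on agar. That ZIP7 does likewise in liquid is the assumption to check.

Assume also that b is independent of zinc supply. Chelation that lowers cytosolic zinc by t then changes the transporter strain's own rate by

R = g(c + d − t) − g(c + d).

Burden cancels, and R is positive on the falling limb, where added zinc slows growth further. Use R because Δ can also shrink through inhibition of the control.

Therefore, induce both strains with no addition, 20 µM TPEN or 3 mM ZnCl₂, taking these agar doses as starting points. Read positive R plus selective zinc sensitivity as consistent with transport into the cytosol.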